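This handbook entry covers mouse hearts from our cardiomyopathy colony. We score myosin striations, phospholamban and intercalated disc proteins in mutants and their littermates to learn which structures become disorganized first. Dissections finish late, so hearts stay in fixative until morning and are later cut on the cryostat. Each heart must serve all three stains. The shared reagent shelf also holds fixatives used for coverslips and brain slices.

1. Prepare fixative without acetic acid or ethanol: 3 mL of 40% glyoxal plus 37 mL PBS gives 3%. Do not substitute coverslip or brain recipes. Their acid can erase most disc contrast, and 9% glyoxal/8% acetic acid also shrinks fibers and abolishes striations, which could pass for disease.
2. Note the pH, since it may affect staining. Refrigerate in darkness for a month at most.
3. Flush the left ventricle with PBS to clear blood, perfuse fixative, and immerse overnight at 4°C.
4. Wash, then give one night each in 15% and 30% sucrose to limit freezing damage.
5. Treat cryosections for one hour with 0.5% Triton X-100 and 0.2% Tween-20 in PBS so antibodies can enter, then block and stain.
6. Inspect littermate controls first. Phospholamban tracing the cell surface suggests artifact. Good phospholamban staining does not vouch for the discs, because it tolerates acid better.
7. Validate each new antibody, since supporting data are sparse. Compare peak-to-valley intensity against brief and overnight paraformaldehyde, and test additives singly.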